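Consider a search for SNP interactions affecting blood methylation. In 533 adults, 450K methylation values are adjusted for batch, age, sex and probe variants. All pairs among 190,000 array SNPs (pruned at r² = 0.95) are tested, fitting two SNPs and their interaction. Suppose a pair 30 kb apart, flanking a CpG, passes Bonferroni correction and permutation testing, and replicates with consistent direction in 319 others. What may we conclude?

The SNPs are only 30 kb apart and flank the CpG, so both may be in linkage disequilibrium with a third variant that affects methylation additively. Their genotype combinations can tag its haplotype better than either SNP alone, producing an interaction term without any biological interaction. Strong local methylation effects are common, and pruning at r² = 0.95 does not prevent this. Bonferroni correction and permutation address chance, while the same haplotypes would reproduce the signal in the second cohort.

We may conclude that there is a reproducible local genetic association, but epistasis is not established. Sequence or densely impute the region, condition on the strongest additive variants, and see whether the interaction survives.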